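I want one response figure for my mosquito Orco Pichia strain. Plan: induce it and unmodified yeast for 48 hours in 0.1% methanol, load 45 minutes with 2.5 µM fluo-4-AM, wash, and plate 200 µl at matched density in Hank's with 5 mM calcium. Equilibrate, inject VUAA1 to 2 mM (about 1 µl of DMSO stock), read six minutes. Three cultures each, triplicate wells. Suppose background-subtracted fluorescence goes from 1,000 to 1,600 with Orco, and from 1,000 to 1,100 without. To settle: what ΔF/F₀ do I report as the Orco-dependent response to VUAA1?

The signal begins with VUAA1 reaching Orco, continues with calcium entering from the buffer, and ends with that calcium binding de-esterified fluo-4. Each step offers a possible diversion.

At injection, DMSO arrives with the agonist. One microliter in 200 µl is about 0.5%, which yeast generally tolerate well over six minutes. The unmodified cells receive the same solvent, injection and compound, so general membrane disturbance, mixing artifacts and any compound fluorescence are included in their rise of 100 units. To account for the remaining 500, DMSO would have to act strongly and selectively on the Orco strain, which is unlikely at this concentration. A vehicle-only well would confirm this, but there is no reason to apply a further correction.

Some VUAA1 may come out of solution at 2 mM, because it is hydrophobic. That would lower the dissolved dose, and any scattering would affect both strains. The concentration should therefore be described as nominal, which matters more for a potency estimate than for a single response figure.

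The dye can also be left outside, pumped out or stored in vacuoles, and yeast often load it poorly. Dye that cannot see cytosolic calcium adds to the baseline and reduces the fractional response. Here, however, the strains have matched densities and identical baselines, and one shows a sixfold larger rise, so there is a usable signal and no sign of unequal loading. This limits conversion to a calcium concentration without invalidating the fluorescence comparison.

The Orco strain gives (1,600 − 1,000)/1,000 = 0.60, and the unmodified strain gives (1,100 − 1,000)/1,000 = 0.10. The Orco-dependent response to report is ΔF/F₀ = 0.50, or 50%, at nominally 2 mM VUAA1 in 0.5% DMSO, with uncertainty calculated across the three cultures per strain.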